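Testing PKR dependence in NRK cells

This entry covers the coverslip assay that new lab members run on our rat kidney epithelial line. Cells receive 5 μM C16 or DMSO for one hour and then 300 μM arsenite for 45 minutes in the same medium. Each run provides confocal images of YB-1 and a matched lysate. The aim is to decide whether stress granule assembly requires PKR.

Granules can vanish under this pretreatment while eIF2α stays fully phosphorylated, although arsenite's reliance on HRI would suggest no effect.

1. Stain HuR with and without arsenite, because C16, like actinomycin D, displaces HuR and TIA-1 into the cytoplasm.
2. Divide mean nuclear by mean cytoplasmic intensity per cell. A value below DMSO reveals the shift that accompanies suppression.
3. Blot phospho-eIF2α, because an undiminished band points to a downstream or parallel block.
4. Deplete PKR before assigning it a role. HuR alone cannot settle the cause, as its link is correlative and rests on one cell line.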